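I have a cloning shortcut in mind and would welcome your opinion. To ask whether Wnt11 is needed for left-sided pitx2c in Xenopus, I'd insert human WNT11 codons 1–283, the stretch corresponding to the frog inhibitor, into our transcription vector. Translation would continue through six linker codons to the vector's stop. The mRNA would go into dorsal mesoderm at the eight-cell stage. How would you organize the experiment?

Your protein runs to residue 283 and then gains a foreign tail. The endpoint is the main problem. Human WNT11 of that length inhibits poorly in mRNA-injected frog embryos, so normal pitx2c would tell you little. Stopping at 271 brings it roughly level with the frog inhibitor, despite removing a conserved cysteine.

Supply your own stop codon as well. In these embryos, one frameshifted ending leaves the 283-residue form almost inactive. Your linker might be harmless, but a native ending is an easy precaution.

Prepare mRNAs for human 1–271, full-length WNT11 and frog Wnt11b 1–282. Don't shorten the frog reference to match, since it loses strength. Inject about 7–8 nl at 70 ng/µl into each side, and add a control-injected group.

At stages 30–32, tally left, right, bilateral and absent pitx2c. Expect absence to be the inhibitors' most frequent defect, and mostly bilateral expression from full-length protein. Both human proteins deform embryos, so body shape won't show inhibition. Redesign the insert as codons 1–271 followed immediately by a stop.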